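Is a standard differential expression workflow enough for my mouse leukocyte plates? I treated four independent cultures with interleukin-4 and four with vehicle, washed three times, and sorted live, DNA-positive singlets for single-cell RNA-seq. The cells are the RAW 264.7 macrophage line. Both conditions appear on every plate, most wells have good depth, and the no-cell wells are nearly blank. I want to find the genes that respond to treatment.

Yes, the standard workflow fits your experiment.

Similar plates need extra care when the leukocytes come straight from blood. Red cells and reticulocytes can survive lysis and washing, then slip through a DNA gate in the same drop as a nucleated cell. A large minority of passing wells may then contain haemoglobin transcripts, which calls for scoring each well and including a globin covariate. You sorted an established cell line, however, so your suspension had no source of red cells. There is no reason to build that adjustment into your model.

Filter wells on library size, detected genes and mitochondrial fraction as usual. Normalise, and inspect a principal component plot for plate effects. Next, sum the raw counts from the retained wells of each culture to obtain eight profiles, because the cultures are your independent replicates. Compare treatment with vehicle in edgeR or DESeq2, adding a blocking term if the cultures were set up in pairs. Report fold changes together with p-values adjusted for the false discovery rate.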